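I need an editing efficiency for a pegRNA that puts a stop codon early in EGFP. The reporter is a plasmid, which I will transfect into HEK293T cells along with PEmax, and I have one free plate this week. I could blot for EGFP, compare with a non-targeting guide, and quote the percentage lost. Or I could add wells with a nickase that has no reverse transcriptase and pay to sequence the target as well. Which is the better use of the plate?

The efficiency has to come from sequencing the target, so I am taking the second option. In this system, a targeted Cas9 H840A nickase without reverse transcriptase gives modestly less EGFP than non-targeted PEmax, even though it cannot write my stop codon. The simple comparison would count any such loss as editing. RT-qPCR would be no shortcut, because reporter mRNA stays similar while the protein falls.

I need four groups: PEmax with my pegRNA, PEmax with a non-targeting pegRNA, and the nickase with each of those guides. Both guides will share one GFP-free backbone. Each well of the 24-well plate gets 900 ng of editor or nickase plasmid, 300 ng of pegRNA plasmid and 30 ng of reporter. At 48 hours I will collect protein and DNA.

I will amplify across the edit site and ask for more than 50,000 reads per amplicon. My efficiency is the number of reads with the intended edit and no indels, divided by all mapped reads.

Do I really need both nickase groups? I do, because the background might come from targeting, by some unknown mechanism, or simply from exchanging plasmids. If the nickase gives less EGFP with my guide than with the non-targeting one, I have real targeting background. If the two nickase groups sit equally far below non-targeted PEmax, the plasmid swap is responsible. If neither drops, I have no detectable background.

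The blot may well show a bigger loss than the reads account for. Background is one possible reason. Another is that the PCR picks up plasmids that were never expressed or edited, which would understate editing among the active copies. I therefore won't expect subtracting the nickase value to make the numbers match.

I will book the sequencing today, set up all four groups, and put the blot in a separate column headed "protein reduction".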